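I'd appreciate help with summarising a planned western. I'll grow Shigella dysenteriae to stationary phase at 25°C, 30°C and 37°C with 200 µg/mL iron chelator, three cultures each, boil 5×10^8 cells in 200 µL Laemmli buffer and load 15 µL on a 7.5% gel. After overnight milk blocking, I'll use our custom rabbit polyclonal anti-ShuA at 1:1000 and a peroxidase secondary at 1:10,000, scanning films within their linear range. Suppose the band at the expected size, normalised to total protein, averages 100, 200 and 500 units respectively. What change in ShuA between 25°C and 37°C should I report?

Let's start with what reaches the gel. We load 15 of 200 µL, or about 3.75×10^7 cells' worth per lane. Boiling whole cells in Laemmli buffer should solubilise and unfold an outer-membrane receptor like ShuA, with no fractionation step in which to lose it. Cell size may vary with temperature, but normalising to total protein handles that. The films are within their linear range, so we can divide the background-subtracted values directly: 200 over 100 is two, and 500 over 100 is five.

Now we should ask whether the band is ShuA. A custom polyclonal can recognise other proteins, and iron starvation induces several receptors of broadly similar size. Bands elsewhere in the lane don't affect our number, so a contaminant would have to migrate with ShuA and bind the antibody well. Suppose it contributed a constant 20 units. We would then have 480 over 80, or sixfold, meaning that we had slightly understated the change. To create the rise, it would have to be strongly temperature-induced itself and supply most of the extra 400 units. With an antibody raised against ShuA, a band at the expected size and conditions that induce ShuA, that is much the less likely reading. A shuA deletion lane would document specificity if the serum hasn't already been checked.

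So we report that ShuA is about fivefold more abundant at 37°C than at 25°C, a 400% increase relative to total protein, in iron-limited stationary-phase cultures. We can set 25°C to 1, show 30°C as 2 and 37°C as 5, and give the spread across the three cultures. That describes accumulated protein, without saying whether transcription, translation or turnover produced the difference.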